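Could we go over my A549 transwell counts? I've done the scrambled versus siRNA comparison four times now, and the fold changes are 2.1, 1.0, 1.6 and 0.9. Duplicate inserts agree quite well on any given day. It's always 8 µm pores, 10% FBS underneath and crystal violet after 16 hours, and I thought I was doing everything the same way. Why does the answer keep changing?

My best bet is variable knockdown, since agreeing duplicates point to something before the inserts are loaded. I'd check these in order:

1. Blot leftover cells from each run and see whether depletion tracks fold change. Standardise passage range, transfection confluence and the interval before seeding, usually 48 to 72 hours.
2. Check seeding, because duplicates share any counting error. Count each suspension twice and plate an aliquot separately for normalisation.
3. Compare raw scrambled counts. If they were highest in the flat runs, you may be saturating the assay, so seed fewer cells and keep starvation and serum lot constant.

These four runs don't yet establish an effect. Do three more with verified knockdown and a second siRNA, count blind, and analyse log ratios with each day as one replicate.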